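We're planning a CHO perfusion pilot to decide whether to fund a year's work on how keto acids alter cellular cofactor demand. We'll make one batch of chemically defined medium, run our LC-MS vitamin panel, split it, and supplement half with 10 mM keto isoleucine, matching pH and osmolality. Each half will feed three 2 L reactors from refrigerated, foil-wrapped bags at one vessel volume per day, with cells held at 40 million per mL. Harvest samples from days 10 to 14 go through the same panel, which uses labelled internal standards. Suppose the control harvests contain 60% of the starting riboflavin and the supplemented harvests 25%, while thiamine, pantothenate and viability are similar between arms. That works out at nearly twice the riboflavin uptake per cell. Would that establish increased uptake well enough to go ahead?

Your arithmetic holds for disappearance: 75% lost against 40% is about 1.9 times as much, at equal cell density and perfusion rate. Calling it uptake requires that the missing riboflavin went into cells.

Could the supplement distort the measurement? Ion suppression should be corrected by a co-eluting labelled riboflavin standard. A dilution error or a difference in viable biomass should also move thiamine and pantothenate, and ten days of perfusion is ample to flush out the starting conditions. I'd let those go.

The starting value troubles me more. It comes from fresh medium, before the split, whereas each harvest has been through storage, tubing and about a day in a warm, oxygenated reactor. The control arm accounts for that journey only if riboflavin is equally stable in both media. Yet light-excited riboflavin reacts with alpha-keto acids, and 10 mM is a vast excess over a typically micromolar vitamin. Foil protects your bags, but you haven't described protection for the lines or vessels, which at 2 L are often clear glass. Thiamine and pantothenate are much less sensitive to visible light, so their agreement can't exclude this, and neither can normal viability.

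Would the chemistry need to be implausibly fast? If cells took up the same 40% in both arms, the extra 35% of feed concentration lost daily would come from a pool sitting at 25%. That requires a rate constant of 1.4 per day, or a half-life of about 12 hours. I can't say your lighting would do that, but I can't dismiss it.

So no, I'm confident that this result alone wouldn't establish increased uptake, although chemical loss is only a risk. Before funding the year, run both media without cells through the same bags, lines and reactors, matching storage time, residence time, temperature, gassing and lighting, and assay the inlet and harvest. Go ahead only if a substantial difference between arms remains after allowing for each medium's cell-free decay rate.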